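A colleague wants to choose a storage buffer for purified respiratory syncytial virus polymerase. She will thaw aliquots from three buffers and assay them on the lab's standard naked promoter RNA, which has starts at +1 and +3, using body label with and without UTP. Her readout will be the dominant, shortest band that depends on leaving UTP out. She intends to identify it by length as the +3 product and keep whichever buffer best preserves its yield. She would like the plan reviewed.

The plan is sound. Length becomes misleading in this system when someone credits the longer omission band to +1. Some RNA initiated at +3 appears at that length too, so the band overstates upstream initiation unless its 5′ end is checked.

Her readout, however, is the dominant, shortest omission-dependent band. The likely cause of the overlap is read-through of the first stop, and the alternative is slippage. Both add nucleotides, so neither would move a +1 transcript down to the short +3 position. Labeling with γ-GTP also agrees with the downstream assignment of this band. She is making no claim about +1, and an extra end-labeling experiment would not help her choose a buffer.

The reactions containing UTP will show which bands depend on its omission, as she intends. She should use equal amounts of enzyme, match the final reaction conditions and run suitable size markers, as for any activity comparison. She can then assign the band to +3 by length and pick the buffer that best preserves it.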